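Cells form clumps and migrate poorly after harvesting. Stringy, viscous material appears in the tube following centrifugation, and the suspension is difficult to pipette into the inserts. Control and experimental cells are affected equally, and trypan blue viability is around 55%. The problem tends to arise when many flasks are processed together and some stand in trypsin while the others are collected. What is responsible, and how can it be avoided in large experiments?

The stringy material is almost certainly DNA from cells that lysed after standing too long in trypsin. It traps the survivors in clumps, while overdigestion strips surface proteins they need to migrate.

For large experiments:

1. Trypsinize only two or three flasks at a time, balancing control and experimental groups in each batch. Leave the rest in medium in the incubator.
2. Use 0.05% trypsin-EDTA just until the cells detach, usually 2 to 5 minutes. Accutase or TrypLE is more forgiving if timing is difficult.
3. Quench each flask immediately with several volumes of serum-containing medium, or use soybean trypsin inhibitor.
4. Spin at about 200 g for 5 minutes, wash out any serum, and resuspend gently in assay medium with 0.1% BSA.
5. If strings persist, add DNase I at 20 to 100 µg/mL for 10 to 15 minutes, then wash. It needs magnesium and calcium, so avoid EDTA.
6. Pass through a 40 µm strainer, then count and seed promptly.

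Aim for at least 90% viability. Discard preparations at 55%, since DNase clears the viscosity but cannot repair the cells. If a single, promptly harvested flask also has poor viability, check for overgrown cultures or rough pipetting.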